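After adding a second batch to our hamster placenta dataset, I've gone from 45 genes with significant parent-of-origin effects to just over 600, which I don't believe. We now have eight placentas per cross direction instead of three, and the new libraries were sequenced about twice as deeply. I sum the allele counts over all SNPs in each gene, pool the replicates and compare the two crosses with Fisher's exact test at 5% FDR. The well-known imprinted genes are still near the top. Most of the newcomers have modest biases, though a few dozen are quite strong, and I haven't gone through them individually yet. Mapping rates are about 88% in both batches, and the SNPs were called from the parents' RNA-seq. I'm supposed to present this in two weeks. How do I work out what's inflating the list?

The likeliest culprit is the pooled Fisher's test. It treats every read as independent and ignores variation between placentas, so with roughly four times the reads, small wobbles become highly significant. Summing SNPs makes this worse when one fragment is counted at several sites. The strong newcomers probably need another explanation, so I'd work in this order.

1. Plot each placenta's maternal fraction by cross and batch for the strong newcomers, some modest ones and known imprinted genes. This quickly shows whether one sample, litter or batch drives the result.

2. Refit with placentas as replicates, counting each fragment once. Use a beta-binomial model, or edgeR with paired allele counts, separating parent-of-origin from strain effects and allowing allelic bias to vary by batch. Account for shared litters too. If most modest hits vanish, the test was responsible.

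3. Check the direction of the biases. A large maternal excess on the autosomes suggests decidua or blood in the new dissections, which mimics imprinting in both crosses and survives better statistics. This is my main suspect for the strong hits. Estimate it where the mother is heterozygous and the fetus homozygous, compare decidual and blood markers between batches, and adjust for it or exclude badly affected samples. Adjusting against bulk decidua can still miss genes from maternal cells bordering invasive trophoblast, which cling to the fetal sample but are diluted in that reference.

4. Verify each sample's identity and genotypes. Known imprinted genes will expose a reversed cross label. If the new batch has different parents, check that your SNPs are still informative, since hamster stocks are often outbred. RNA-based calls can also mistake heterozygotes for homozygotes, so require good parental coverage and agreement across SNPs, and confirm important sites in DNA.

For the talk, report genes that pass the replicate-aware test at 5% FDR, show a worthwhile bias such as 70:30 in both crosses, and agree between batches. Put the original 45 through the same filters. The reanalysis should take a few days. Present the paternal genes with more confidence, and even if adjustment restores 50:50 overall, label novel maternal ones unresolved until tested in fetal cells, such as cultured trophoblast.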